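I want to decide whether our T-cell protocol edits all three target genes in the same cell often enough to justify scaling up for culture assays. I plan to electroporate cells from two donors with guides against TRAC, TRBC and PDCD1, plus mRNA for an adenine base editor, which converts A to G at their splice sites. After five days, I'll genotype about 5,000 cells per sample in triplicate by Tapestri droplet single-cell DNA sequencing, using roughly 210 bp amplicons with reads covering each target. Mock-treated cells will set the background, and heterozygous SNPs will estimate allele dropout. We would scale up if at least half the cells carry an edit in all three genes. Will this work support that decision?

An adenine base editor nicks one strand and mainly leaves substitutions, so edited alleles should keep their primer sites and amplify much like unedited ones. Large deletions and translocations, which short amplicons miss, would matter with a nuclease cutting three loci. Here they should be too rare to shift a threshold of one half appreciably. By five days, the editor mRNA and protein should also have largely decayed, leaving stable genotypes in the surviving cells that would be expanded.

At encapsulation, two cells may share a droplet and combine their edits into an apparent triple. That requires both a doublet and a suitable pair of genotypes. Even if 5 percent of droplets were doublets, a true frequency of 50 percent could rise only to 52.5 percent. Amplification errors are less threatening still, since they must produce the expected substitution in a substantial share of a cell's reads, and the mock sample measures that background.

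Allele dropout works mostly in the opposite direction. A cell edited on both alleles still scores as edited when one is lost, whereas a cell edited on only one can be missed. For illustration, a 5 percent chance of losing the edited allele at each locus would leave about 86 percent of triples detected in the worst case, with every edit on one allele. Efficient editing makes the loss much smaller, and the heterozygous SNPs indicate its scale. An edit on one allele need not abolish the protein, but the stated criterion concerns edits occurring together, which is what the assay reads.

With 5,000 cells, the sampling standard error near one half is about 0.7 percentage points. Triplicates show technical variation, and two donors provide a reasonable check for a decision about culture assays.

The design is very likely to support the scale-up decision, and the work should go ahead as planned.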